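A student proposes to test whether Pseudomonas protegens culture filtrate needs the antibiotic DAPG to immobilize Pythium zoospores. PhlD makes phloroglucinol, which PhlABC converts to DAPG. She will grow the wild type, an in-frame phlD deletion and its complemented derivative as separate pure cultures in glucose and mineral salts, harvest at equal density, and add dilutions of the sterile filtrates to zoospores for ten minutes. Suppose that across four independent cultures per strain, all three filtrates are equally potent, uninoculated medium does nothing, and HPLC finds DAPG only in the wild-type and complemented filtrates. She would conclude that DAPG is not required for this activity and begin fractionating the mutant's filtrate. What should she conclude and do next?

Her conclusion depends on the mutant filtrate really acting without DAPG, so let's try to get DAPG back into it. The mutant retains PhlABC and could convert phloroglucinol supplied from outside. But these are separate pure cultures in glucose and salts, with no producing neighbour or complex ingredient to supply it, and HPLC finds no product. Could an undetectable trace be enough? If DAPG were driving the effect, the wild type, with far more, should stay active at much greater dilution. It doesn't, and provided equal potency means that activity fades over the same dilutions, a saturated assay is excluded too.

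What she hasn't measured is whether the same substance acts in all three filtrates. Deleting phlD removes phloroglucinol as well as DAPG, and I know as background that phloroglucinol regulates pyoluteorin production in this species. Perhaps the mutant makes more of another toxin, which replaces DAPG. However, low levels of phloroglucinol promote pyoluteorin synthesis, so the deletion should if anything reduce it. Any replacement would also have to match the lost potency across four cultures, then recede by just the right amount on complementation. That is possible, but a shared active compound is much simpler, and even compensation would leave DAPG unnecessary in the mutant.

Is there a plausible shared compound? This species makes orfamides, lipopeptide surfactants, and wall-less zoospores are vulnerable to surfactants within minutes. That fits the assay well, although it is a guess from the organism's biology. Uninoculated medium excludes the starting ingredients. Something mundane produced during growth, such as acid, remains possible, but it would not rescue a requirement for DAPG, and following the activity through fractions is how she would find out anyway.

I'm confident that she has it right. DAPG is not required for these filtrates to immobilize zoospores under these conditions, which leaves open whether it can do so alone. She should go ahead and fractionate the mutant's filtrate as proposed.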